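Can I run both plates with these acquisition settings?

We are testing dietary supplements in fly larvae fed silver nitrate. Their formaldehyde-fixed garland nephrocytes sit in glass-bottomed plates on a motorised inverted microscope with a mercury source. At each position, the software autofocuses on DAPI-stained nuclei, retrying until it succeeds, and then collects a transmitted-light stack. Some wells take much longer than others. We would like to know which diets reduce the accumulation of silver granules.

Best answer: The DAPI autofocus, with its variable number of retries, gives each position a different UV dose. Silver inclusions can start out yellowish, and UV turns them permanently brown, so wells that are hard to focus could appear to hold more silver. Simply removing the UV would leave faint granules undercounted.

Switch to transmitted-light focusing and program a deliberate exposure. With the lamp warm, record any fluorescence you need at equal exposures, since the next step can bleach it. Then open the shutter with the DAPI cube in place for about 10 seconds, close it, and collect the brightfield stack for merging. Do this at every position, with the same objective, attenuation and field diaphragm, and space positions so that illuminated areas do not overlap. Fix the camera settings on a developed control.

The best duration for your optics is unknown. Image a spare silver-fed well after 0, 5, 10, 20 and 40 cumulative seconds, and use the earliest time beyond which nothing darkens. Include equally exposed silver-free cells, which should lack brown granules, and treat the diet comparison as qualitative.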